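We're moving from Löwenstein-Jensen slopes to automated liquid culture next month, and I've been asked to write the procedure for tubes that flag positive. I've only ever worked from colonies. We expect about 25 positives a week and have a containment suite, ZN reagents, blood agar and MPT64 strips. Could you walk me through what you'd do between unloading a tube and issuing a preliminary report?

I'd do a ZN and blood agar on every positive, then MPT64 on those with acid-fast bacilli (AFB). One daily batch should cover your workload.

Check identifiers, record time to positivity and inspect the broth. Granules suggest mycobacteria, while uniform turbidity suggests contamination. Open tubes only in the safety cabinet within your suite.

Spread a drop of sediment over a 1 cm circle on a slide. Inoculate blood agar and an LJ slope. Dry the smear fully and heat-fix at 65°C for 2 hours. Broth washes off easily after heat alone, so follow with UV-C, which makes the medium's albumin hold the cells. Give uncovered smears 10 minutes in a crosslinker (about 3.5 mW/cm²) or at least 4 hours under the closed cabinet's germicidal lamp. Validate the exposure against shielded duplicates first, since lamps vary and UV can weaken acid-fastness.

Stain with controls, including uninoculated medium, treating fixed slides as potentially infectious. Incubate the agar at 35 to 37°C, reading at 24 and 48 hours. MPT64 typically takes 100 µL and 15 minutes, but check your insert.

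- If AFB and MPT64 are positive, report presumptive M. tuberculosis complex, phone the clinician and arrange susceptibilities and notification.
- If only AFB are positive, report "AFB isolated, identification pending". Retest after 48 hours' incubation and refer for molecular identification, since some TB tests negative.
- If AFB and contaminants appear, report the AFB, then decontaminate and reculture.
- If only contaminants appear, reprocess or request another specimen.
- If nothing appears, return the tube within the instrument's re-entry window and repeat the smear within three days, withholding any negative report.

Save an aliquot of every AFB-positive broth for referral.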